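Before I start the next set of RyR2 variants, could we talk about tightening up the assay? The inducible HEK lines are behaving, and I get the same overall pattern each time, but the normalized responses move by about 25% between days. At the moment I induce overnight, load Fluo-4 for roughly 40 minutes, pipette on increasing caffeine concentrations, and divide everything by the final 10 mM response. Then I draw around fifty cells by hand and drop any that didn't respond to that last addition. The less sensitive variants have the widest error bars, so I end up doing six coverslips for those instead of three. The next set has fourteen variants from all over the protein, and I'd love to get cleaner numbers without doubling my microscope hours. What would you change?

I'd change the normalization first. For less sensitive variants, 10 mM caffeine probably isn't saturating, and dropping nonresponders biases them toward wildtype. Extend to 20 to 40 mM, normalize baseline-subtracted signals to a final 5 µM ionomycin addition with calcium present, and keep every ionomycin-responsive cell.

Cumulative additions also deplete stores, so ideally use an injecting plate reader with one concentration per well, in triplicate. Otherwise, use perfusion with washouts and automate cell outlines with Cellpose.

Fix induction and loading times, include wildtype daily, and compare log EC50 shifts across three independent days. Pilot this on wildtype and one troublesome variant first.

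If responses stay small, check expression and store content, since leaky variants can empty the ER and look insensitive.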